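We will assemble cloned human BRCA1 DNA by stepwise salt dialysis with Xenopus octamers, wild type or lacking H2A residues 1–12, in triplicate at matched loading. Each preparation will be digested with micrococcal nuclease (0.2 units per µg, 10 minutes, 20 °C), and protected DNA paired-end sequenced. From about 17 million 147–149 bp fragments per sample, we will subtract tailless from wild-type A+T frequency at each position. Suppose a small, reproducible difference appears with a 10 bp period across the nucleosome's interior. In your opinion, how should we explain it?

Nucleosomal DNA bends most easily when A/T-rich steps lie where the minor groove faces the octamer and G/C-rich steps lie where it faces outward. Aligned core fragments therefore show an A+T oscillation of about 10 bp. Since both octamers choose among the same sequences at matched loading, a periodic difference suggests that they weight the available positions slightly differently.

Micrococcal nuclease could contribute, because it prefers to cut at A/T and can deplete AT-rich particles. However, both samples share the DNA, digestion and size selection, so the common bias largely subtracts out. What remains would chiefly appear at the cut sites or as a broad shift in composition. To generate an interior oscillation, digestion would have to select rotational settings differently for the two octamers. That is possible, but the deletion leaves the histone fold and the main contacts at the DNA ends intact, and the 147–149 bp window compares similarly trimmed cores. It is the less likely explanation.

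A small alignment offset could also produce a periodic difference, since subtracting two slightly shifted waves leaves another wave. This is easy to recognise: the residual would lie a quarter cycle out of phase with the original signal, whereas a change in preference strength would be in phase or opposite. Aligning on midpoints and comparing each fragment length separately should keep such offsets small.

The best explanation is that H2A residues 1–12 modestly influence the octamer's sequence-dependent rotational positioning. If the difference peaks where wild-type A+T peaks, the tail strengthens the usual preference, and if it is inverted, the tail weakens it. The tail contacts the minor groove roughly 40 to 45 bp either side of the dyad, but favouring a setting there fixes the helical phase of the whole wrapped DNA. A local contact can thus produce a pattern across the interior without the tail touching every position.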